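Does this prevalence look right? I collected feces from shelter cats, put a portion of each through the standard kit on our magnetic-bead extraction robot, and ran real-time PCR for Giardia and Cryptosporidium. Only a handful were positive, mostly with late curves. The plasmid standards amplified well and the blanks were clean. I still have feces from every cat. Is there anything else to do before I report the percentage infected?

The natural move is to trust the standards and divide positives by cats tested. But those standards contain no fecal extract. Direct bead extraction of cat feces can leave PCR inhibitors in nearly every sample, hiding light infections.

Try removing lipids before lysis. In a fume hood, add 1 mL of 2:1 chloroform:methanol to 100 mg of homogenized feces in a resistant tube. Mix hard for 30 seconds, vortex for 10, and spin for 5 minutes at 2,000 rpm. Discard both liquid phases as halogenated waste, keeping all solids. Dry at 40°C for 10 minutes, longer if solvent remains, and extract normally. DNA mostly stays with the solids, and you can expect roughly three to four cycles less delay.

The evidence comes from one platform, so first compare washed and unwashed aliquots. Spike equal amounts of unrelated control DNA into extract and water reactions on the same run. Adopt the wash if the Ct gap shrinks and known positives amplify at least as early. Dilute or repurify extracts that still lag before calling them negative.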